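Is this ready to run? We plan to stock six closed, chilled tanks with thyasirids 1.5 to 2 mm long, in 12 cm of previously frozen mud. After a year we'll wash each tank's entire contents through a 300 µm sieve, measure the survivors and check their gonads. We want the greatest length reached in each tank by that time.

Losing clams through the mesh is no concern, since it is far finer than your starting animals.

Six maxima obtained by one procedure could, in principle, agree through one fault, much as two video measures of ciliary beating can both suggest activity in largely dead tissue because they use the same pixels. At sea, cores and sledges can miss large thyasirids at every station, possibly because they lie deep or are scarce, so maximum size comes out too low.

That error needs somewhere unsampled for the animals to be. You will sieve everything in a closed tank, so the deepest burrower and the lone giant both reach your dish. Run it as written, and report each tank's largest shell as its one-year maximum.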